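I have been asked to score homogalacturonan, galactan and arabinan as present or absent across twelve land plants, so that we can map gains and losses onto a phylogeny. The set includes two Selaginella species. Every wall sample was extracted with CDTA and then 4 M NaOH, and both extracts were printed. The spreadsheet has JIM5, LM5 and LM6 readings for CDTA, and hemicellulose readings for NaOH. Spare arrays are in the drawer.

I cannot score Selaginella from this sheet. Spikemosses release these pectin epitopes mainly in NaOH, so weak CDTA readings could put a false loss on our tree. I will probe the spare NaOH spots with all three antibodies first. JIM5 stays in, because it can still detect homogalacturonan after 4 M NaOH even though alkali removes methyl esters. That binding varies between labs, so I will run LM19 for unesterified homogalacturonan beside it. No species gets scored as absent because its CDTA spot is blank.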